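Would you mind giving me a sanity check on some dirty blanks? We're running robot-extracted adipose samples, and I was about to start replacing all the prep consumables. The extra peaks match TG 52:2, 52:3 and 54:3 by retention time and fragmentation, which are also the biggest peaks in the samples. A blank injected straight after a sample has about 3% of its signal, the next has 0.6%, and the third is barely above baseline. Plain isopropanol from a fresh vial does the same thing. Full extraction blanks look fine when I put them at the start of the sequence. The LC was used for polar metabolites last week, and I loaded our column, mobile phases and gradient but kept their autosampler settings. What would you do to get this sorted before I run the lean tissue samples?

Keep your consumables. This is injection carryover, and the inherited needle wash is probably too aqueous to dissolve triglycerides.

- Switch the strong wash to isopropanol or 90:10 isopropanol/acetonitrile, prime thoroughly, and wash for 15 to 20 seconds before and after injection. Keep the loop in line throughout the gradient.
- Inject an adipose sample and three blanks, aiming for under 0.1% in the first.
- If it persists, run a gradient without injecting straight after a sample. Peaks there suggest the column, so extend the final hold. Otherwise, clean or replace the needle seat, then the rotor seal.

Run the lean samples before any adipose, once a blank is negligible against their triglyceride levels, and save the wash settings with your method. Reinject any adipose samples where 3% carryover could matter.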